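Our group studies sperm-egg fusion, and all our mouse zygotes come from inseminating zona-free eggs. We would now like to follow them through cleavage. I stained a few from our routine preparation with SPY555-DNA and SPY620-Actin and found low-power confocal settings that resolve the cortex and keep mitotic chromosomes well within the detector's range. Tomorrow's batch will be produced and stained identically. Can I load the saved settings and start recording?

Load the saved settings and go ahead, with your normal glance at the first stack. Reusing an exposure is risky when it was chosen on intact zygotes and then applied to ones stripped with acid Tyrode's, because stripping is reported to boost labeling with these dyes considerably. Your eggs lose their zonae before insemination, so the pilot embryos and tomorrow's embryos meet the dyes in the same state. There is no coat left to dissolve and no change in preparation to allow for. Stain as before and collect your movies.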